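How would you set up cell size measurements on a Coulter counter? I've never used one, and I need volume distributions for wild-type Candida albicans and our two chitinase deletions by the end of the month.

I'd use a 100 µm aperture, covering roughly 2 to 60 µm, with filtered Isoton. Have the instrument's owner help calibrate with 10 µm beads, then run a blank.

Grow three independent cultures per strain in YPD at 30°C to the same mid-log density. Sonicate briefly and identically, dilute to about 50,000 cells per ml, and measure promptly. Collect at least 20,000 events, keep coincidence below 5%, flush between samples, and report distributions and medians in femtolitres.

Check every sample microscopically, because a chain registers as one large cell, and chitinase deletions, especially cht3, may resist sonication. If so, try harvesting all strains directly from nutrient-poor Winge agar (30°C for 24 hours, then restreaked for 14), where cht3 mutants can separate normally. Recheck both deletions for chains, and report the medium, since it affects size. If chains persist or you need YPD volumes, treat all strains with chitinase, or photograph 200 cells each and estimate ellipsoid volumes from length and width. Pilot this week so you have time to switch.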